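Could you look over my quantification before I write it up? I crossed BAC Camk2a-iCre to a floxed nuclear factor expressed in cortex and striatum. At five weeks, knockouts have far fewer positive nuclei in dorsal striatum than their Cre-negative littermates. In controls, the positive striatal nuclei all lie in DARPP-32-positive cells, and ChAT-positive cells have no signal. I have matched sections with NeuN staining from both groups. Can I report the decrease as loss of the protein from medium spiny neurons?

Yes, that reading fits your staining. This driver causes confusion when a floxed gene is expressed in striatal cholinergic interneurons, because it recombines in roughly 80% of them although people often assume they are spared. Your controls show that those cells have no detectable protein to lose. The signal belongs to cells containing DARPP-32, a spiny neuron marker, so interneuron recombination cannot account for the missing nuclei.

Go ahead with the ordinary comparison. Code the slides, outline the same dorsal region at matched levels, and apply one detection threshold throughout. Divide positive nuclei by the area sampled, average the sections from each mouse, and compare genotypes with the mouse as the experimental unit. Report the knockout-to-control ratio with its confidence interval.

Use the NeuN channel to check neuronal density as you would for any knockout. If density and striatal size are preserved, describe the result as protein loss from surviving medium spiny neurons. Report the cortical staining alongside it, since the driver acts there too.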